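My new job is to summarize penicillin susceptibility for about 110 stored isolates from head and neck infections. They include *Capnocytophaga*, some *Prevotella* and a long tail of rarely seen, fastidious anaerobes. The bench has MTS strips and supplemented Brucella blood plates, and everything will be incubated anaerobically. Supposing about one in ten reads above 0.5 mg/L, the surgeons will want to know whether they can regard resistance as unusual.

Gradient strips pick up only about half of the penicillin resistance that agar dilution finds across a mixture like this. One in ten would therefore probably be too low, however narrow its confidence interval. I cannot just turn it into two in ten, because the genera matter: I expect a gap in *Capnocytophaga* but little difference in *Prevotella*.

My effort belongs with the nine in ten that would look susceptible, since that is where missed resistance would sit. I will put them through agar dilution. That means Brucella agar with 5% sheep blood, 5 mg/L hemin and 1 mg/L vitamin K, carrying doubling penicillin concentrations around 0.5 mg/L. Each spot gets about 100,000 colony-forming units, and each run gets reference strains. I will read at 48 hours after anaerobic incubation at 35 °C, going on to 96 hours if growth without drug is poor.

Using the same breakpoint, I will add the newly resistant isolates to the count. The surgeons will get that rate, with the methods named, before anyone calls resistance unusual.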